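An early difference can be erased while an experiment is still running. A sensitive T cell receptor induces the activation marker CD69 faster than a weak one. Overnight, however, the marker approaches its ceiling with both, and receptors that differ at four hours look alike.

In pooled stem cell screens, the factors best at forcing differentiation act within a day. Their cells then divide slowly and die more often, so they are scarce in a later harvest. Either way, waiting conceals the best performer.

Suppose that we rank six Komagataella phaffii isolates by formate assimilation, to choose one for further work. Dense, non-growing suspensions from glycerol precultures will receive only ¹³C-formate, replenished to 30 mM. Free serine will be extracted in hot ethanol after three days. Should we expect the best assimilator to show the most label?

This ranking also rests on one late view of a quantity that can change course. The best isolate corresponds to the sensitive receptor or potent factor, and its lead may not last. Here the threat is falling enrichment: by day three, free serine loses label despite feeding, probably because starving cells dilute it with old biomass carbon. Expect understated values and, if isolates decline unequally, a misleading order.

Rank them at about 24 hours instead, while they are still consuming formate. Confirm consumption at every feed, advancing the harvest if it slumps. Give each isolate an unlabelled control, and use the three-day sample only to measure the decline.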